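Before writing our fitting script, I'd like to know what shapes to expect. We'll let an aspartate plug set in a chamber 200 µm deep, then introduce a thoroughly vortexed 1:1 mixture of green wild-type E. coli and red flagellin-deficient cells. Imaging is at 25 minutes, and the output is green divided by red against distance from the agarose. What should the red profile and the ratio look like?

Your two populations enter together, but only one can travel beyond where the flow leaves it. Mixing makes a suspension uniform without ensuring that it displaces the fluid clinging to a boundary. If some of that fluid stays put, it sorts the arrivals by how fast they move.

Green cells would cross an illustrative 50 µm in seconds, and red cells in nearly two hours. The ratio could then soar at the edge, and your script would report missing red cells as attraction.

Expect red to be near zero beside the gel and to climb to a plateau. An undisplaced layer is the probable explanation, though it is untested and there is no standard width. Estimate yours from where red reaches half its plateau.

For the denominator, put the red label in a swimming strain lacking the aspartate receptor, which should give a roughly level profile, and also run wild type with buffer-only plugs. Have the script take zero from the gel outline, bin at 10 µm or less, normalise each colour to its distant level, and compute enrichment against those swimmers.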